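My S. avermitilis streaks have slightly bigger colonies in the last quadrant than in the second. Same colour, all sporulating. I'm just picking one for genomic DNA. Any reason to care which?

No, any well isolated, typical colony will do. Colonies in the last quadrant are usually bigger because they have fewer neighbours competing for nutrients, and the matching colour and sporulation give you no reason to suspect a variant. I would take one from the last quadrant simply because it is easier to pick cleanly. Just pass over any that are bald, unusually pigmented or sectored, since S. avermitilis can throw variants with large chromosomal deletions.

For the DNA prep, a few things help:

- Break the colony up well and inoculate about 25 mL of TSB in a 250 mL baffled flask, or one with a spring, because dispersed mycelium lyses better than tight pellets.
- Shake at 28 to 30 °C for about two to three days, and harvest before the culture gets old and dark. Adding 0.5% glycine makes the walls more sensitive to lysozyme.
- Wash the mycelium, then treat with lysozyme at about 1 to 2 mg/mL for 30 to 60 minutes at 37 °C before adding SDS and proteinase K.
- A column kit is fine for PCR or short reads. For long reads, use salting out and wide-bore tips to keep the DNA intact.

Patch the same colony onto a fresh plate when you inoculate, so that you can make a spore stock matching the DNA.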